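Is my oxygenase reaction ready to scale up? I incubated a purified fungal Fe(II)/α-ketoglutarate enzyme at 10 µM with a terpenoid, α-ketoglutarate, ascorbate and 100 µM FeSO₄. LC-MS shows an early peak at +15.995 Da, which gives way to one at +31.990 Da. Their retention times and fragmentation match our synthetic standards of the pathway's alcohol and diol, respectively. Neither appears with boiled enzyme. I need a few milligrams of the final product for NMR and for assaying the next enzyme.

Yes, scale it up with the same recipe, including the iron.

A gain of two oxygen atoms deserves a second look when the enzyme is suspected of making an endoperoxide. In that case, free Fe(II) can break the O–O bond and leave a rearranged isomer with the expected mass, so you would begin with only the metal that the protein carries through purification.

Your standards show that something else is happening here. The enzyme makes the known alcohol and then the known diol, which accounts for the 31.990 Da as two successive hydroxylations. Neither compound has a peroxide bond for iron to attack. The supplement simply helps to keep the active sites filled, and removing it could cost you yield.

Keep the concentrations the same and use a flask with plenty of headspace, since each hydroxylation consumes both oxygen and α-ketoglutarate. Follow the reaction until the alcohol is mostly gone, then extract and purify the diol and compare its NMR spectrum with that of your standard.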